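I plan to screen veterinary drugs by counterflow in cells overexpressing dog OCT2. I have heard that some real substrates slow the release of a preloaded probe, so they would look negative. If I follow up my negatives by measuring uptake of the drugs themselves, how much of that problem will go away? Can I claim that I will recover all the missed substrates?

**Best answer:** I can't give you a fraction, and I wouldn't promise all of them. Direct uptake is the first alternative to try, because it doesn't require the drug to speed probe release. The slowing is known in HEK293 cells overexpressing OCT1, where sumatriptan roughly doubles dobutamine retention. For dog OCT2, that makes missed substrates a possibility to check. Your best bet is to measure efflux with and without each drug, including empty-vector cells. Then compare each negative drug's own uptake in the two lines, and list it as unresolved until you have.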